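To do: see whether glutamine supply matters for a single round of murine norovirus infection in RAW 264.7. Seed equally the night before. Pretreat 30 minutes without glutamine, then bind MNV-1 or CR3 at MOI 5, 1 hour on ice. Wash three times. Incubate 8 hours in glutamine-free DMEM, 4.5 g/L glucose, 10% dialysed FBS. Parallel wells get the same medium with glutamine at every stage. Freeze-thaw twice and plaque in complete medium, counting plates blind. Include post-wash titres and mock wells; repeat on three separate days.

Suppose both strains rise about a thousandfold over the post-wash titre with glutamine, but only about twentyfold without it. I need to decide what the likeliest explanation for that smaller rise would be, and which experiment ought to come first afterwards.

The obvious reading is that both strains need the host's glutamine supply for efficient replication, since yield falls about fiftyfold without it. Cell loss could mimic that, but alone it would require losing roughly 98% of productive cells. That is implausible after under ten hours with ample glucose and serum, and would be unmistakable in the mock wells. Post-wash titres already account for binding differences.

A metabolic requirement after attachment is therefore likeliest. First I'll run an add-back in glutamine-free medium, comparing cell-permeable α-ketoglutarate, nucleosides and glutamine itself, with routine viable counts alongside. Rescue by α-ketoglutarate would point to TCA-cycle carbon, while rescue by nucleosides would point to nucleotide synthesis.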